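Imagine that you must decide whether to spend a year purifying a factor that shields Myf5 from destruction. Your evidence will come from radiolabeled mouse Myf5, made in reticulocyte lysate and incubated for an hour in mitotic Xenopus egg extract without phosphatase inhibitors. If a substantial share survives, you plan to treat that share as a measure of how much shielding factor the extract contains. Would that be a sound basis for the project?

It would not, because survival depends partly on how you prepared the substrate. Myf5 from reticulocyte lysate is already phosphorylated, and mitotic egg extract degrades more of it once those phosphates are removed. So divide your translation. Leave one part untreated, incubate one with alkaline phosphatase beads for 30 minutes at 37°C, and incubate one identically with plain beads. Desalt them and follow each in the same extract, dividing the summed Myf5 bands by their starting total. If phosphatase alone lowers survival, report both values, and don't base a purification on the untreated one.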